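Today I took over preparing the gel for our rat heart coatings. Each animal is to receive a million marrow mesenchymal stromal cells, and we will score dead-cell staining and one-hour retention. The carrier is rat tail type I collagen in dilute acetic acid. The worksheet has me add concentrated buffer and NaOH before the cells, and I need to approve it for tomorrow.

Survival and retention readings reflect how the carrier sets around the cells. With PuraMatrix, adding base first makes clumps and increases death, while sonicating those clumps gives a coat that soon leaves the heart. I would use that peptide unneutralized.

Our carrier, however, is acid-dissolved collagen, for which neutralization and warming are the normal route to a gel. I will approve the worksheet. Working on ice, I will add one-tenth final volume of 10× buffer, adjust to about pH 7.4 with NaOH, add cells and let it set at body temperature. Our planned measurements can proceed.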